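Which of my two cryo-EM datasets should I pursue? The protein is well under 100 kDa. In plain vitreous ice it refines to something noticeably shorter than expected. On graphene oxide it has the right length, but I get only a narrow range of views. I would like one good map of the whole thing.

Possibly both. Crisp classes of incomplete molecules can conceal a few whole ones in the orientations graphene oxide lacks. Go back to all your plain-ice picks, including discards, take out the dominant short classes, and repeatedly classify the rest in 2D with more classes. Don't count on 3D sorting to find them. Save detailed, full-length classes, however small, and if they add views, refine them with the graphene oxide particles. This is not widely tested, so check your yield. Failing that, try a short collection at 30–35° tilt, which sacrifices signal but sometimes helps small proteins.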